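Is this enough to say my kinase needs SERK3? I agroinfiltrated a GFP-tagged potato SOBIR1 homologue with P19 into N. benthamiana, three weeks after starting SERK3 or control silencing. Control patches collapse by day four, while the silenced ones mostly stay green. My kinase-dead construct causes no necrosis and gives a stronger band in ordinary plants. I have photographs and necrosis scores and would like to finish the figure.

The usual approach is to read less necrosis after silencing as failed signalling, but those leaves may simply contain less receptor. Your strong kinase-dead band does not rule this out, since a partner can support accumulation independently of catalysis.

Harvest both groups about 40 hours after infiltration, before collapse, and immunoprecipitate the receptor from equal total protein. If silencing weakens the band, your scores are confounded.

Next, use unsilenced plants to co-express the receptor with a neutral control, wild-type BAK1, or dominant-negative BAK1 D416N or C408Y. Keep BAK1 untagged. Start at an OD600 of 0.5 per construct and 1 for P19, adjusting until receptor levels match. Immunoprecipitate, then stain the gel with Pro-Q Diamond followed by Sypro Ruby. Divide the receptor's Pro-Q signal by its Sypro signal, set the control to 100%, and gauge background with your kinase-dead construct.

Less necrosis and a lower ratio than with wild-type BAK1 support a signalling role, though they do not prove direct transphosphorylation. Stabilisation by BAK1 is also unproven. Stunted plants may express transgenes poorly, so check receptor transcripts and an unrelated membrane protein.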